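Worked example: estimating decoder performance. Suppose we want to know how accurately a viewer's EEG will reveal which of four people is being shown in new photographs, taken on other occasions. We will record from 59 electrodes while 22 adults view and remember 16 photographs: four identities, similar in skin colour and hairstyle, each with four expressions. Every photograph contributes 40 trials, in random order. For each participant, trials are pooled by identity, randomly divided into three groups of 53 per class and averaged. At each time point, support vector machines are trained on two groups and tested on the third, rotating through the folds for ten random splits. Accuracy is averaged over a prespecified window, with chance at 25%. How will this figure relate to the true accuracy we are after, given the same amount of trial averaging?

The split is made over trials, so every photograph appears in both training and test data. Each 53-trial average contains roughly 13 presentations of each of the same four pictures of that person. The classifier is tested on fresh EEG noise, but never on a fresh image.

This matters if the EEG distinguishes features of these pictures that would change on another occasion, and it very likely does. Visual responses are sensitive to lighting, contrast, head angle and the position of features, especially in the first few hundred milliseconds. Averaging over four expressions dilutes the quirks of single pictures, but their mean remains the same in training and testing, and anything shared across one person's photo session survives intact. Matching skin colour and hairstyle removes strong cues that would have transferred, so incidental differences may account for a larger share of the decoding. Repeating the random split only makes the same biased estimate more precise.

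The figure should therefore overestimate accuracy for new photographs. The size of the gap cannot be determined from this analysis, and even clearly above-chance performance could fall close to 25% on new images.

Training on three expressions and testing on the fourth is a useful check with the existing design, although it retains any cues shared within a photo session. To estimate the accuracy we actually want, we should include photographs from several occasions and hold out whole occasions, keeping the number of trials per average the same.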